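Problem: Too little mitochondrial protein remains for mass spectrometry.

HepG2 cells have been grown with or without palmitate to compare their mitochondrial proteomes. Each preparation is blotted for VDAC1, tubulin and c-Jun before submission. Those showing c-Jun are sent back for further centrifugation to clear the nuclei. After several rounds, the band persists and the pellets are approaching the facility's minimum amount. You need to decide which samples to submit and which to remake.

Likely cause: The samples may already be clean. In HepG2 cells, c-Jun resides in mitochondria as well as nuclei, as does Jun-D. That pool travels with the organelles you are collecting, so each extra spin costs material and leaves the band in place. Selecting samples for low c-Jun could even select for a biological difference.

Remedy: Stop spinning and probe for histone H3, a structural component of nuclear chromatin. Order the antibody if necessary. CREB, STAT3, RelA, MEF2D, estrogen receptor beta and the glucocorticoid receptor are poor substitutes because they have also been reported in mitochondria.

1. Gather the nuclear, cytosolic and mitochondrial fractions. For any new preparation, sediment nuclei at about 720 × g for 7 minutes, transfer only the upper 70% of the supernatant, and spin that at 10,000 × g for 12 minutes.
2. Run equal protein from each fraction, about 15–20 µg. Keep the dye front on the gel and preferably transfer to a 0.2 µm membrane, since H3 runs near 17 kDa.
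3. Probe for H3, VDAC1 and tubulin.
4. Verify that the nuclear lane gives strong H3. Otherwise, an empty mitochondrial lane tells you nothing.
5. Submit samples with enriched VDAC1, faint tubulin, and H3 that is absent or barely visible on a long exposure, whatever their c-Jun signal.
6. Where H3 is obvious, repeat the slow spin or remake the sample with gentler homogenization.

Limits: The mitochondrial share of c-Jun is unknown, so you cannot rescue the old test by subtracting a baseline. These markers also miss endoplasmic reticulum and other organelles in the pellet. Before calling a proteomic hit a mitochondrial resident, obtain independent evidence, such as immunogold counts against a secondary-only control.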